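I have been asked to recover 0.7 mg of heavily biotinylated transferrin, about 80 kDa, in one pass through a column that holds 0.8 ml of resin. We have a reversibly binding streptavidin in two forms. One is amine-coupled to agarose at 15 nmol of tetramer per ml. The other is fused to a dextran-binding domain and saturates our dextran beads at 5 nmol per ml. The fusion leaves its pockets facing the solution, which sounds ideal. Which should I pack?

A quick decision for the fusion would give me the better molecule and the smaller capacity. With my bed fixed, I need to compare ligand density multiplied by targets bound per ligand.

Transferrin is bulky, so I will allow two usable sites per tetramer. Starting efficiencies of 0.5 for amine coupling and 0.75 for oriented anchoring give 1.0 and 1.5 targets per tetramer. That gain cannot repay having only a third as many tetramers.

Capacity in mg/ml is density × targets per tetramer × kDa ÷ 1,000. For agarose I estimate 15 × 1.0 × 80 ÷ 1,000 = 1.2, and for dextran I estimate 5 × 1.5 × 80 ÷ 1,000 = 0.6. Filling my 0.8 ml bed to 80% of capacity allows about 0.77 mg or 0.38 mg, so only the agarose should hold the sample.

Those efficiencies have little evidence behind them. I will overload a spare column, allow 30 minutes of contact, and subtract the protein in the flow-through and washes from the input. I will also assay the eluate, since I need the transferrin back.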